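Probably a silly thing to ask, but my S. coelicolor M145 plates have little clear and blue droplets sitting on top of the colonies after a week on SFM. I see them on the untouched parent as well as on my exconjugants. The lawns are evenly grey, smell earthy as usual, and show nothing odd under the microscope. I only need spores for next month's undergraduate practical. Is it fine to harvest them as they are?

Yes, go ahead and harvest them. Droplets are normal on a well sporulated M145 lawn. They are exudate beading on the hydrophobic aerial surface, and the blue is actinorhodin. An even grey colour means the spores are mature.

- Add 3 to 5 mL of sterile water per plate and rub the spores off gently with a cotton bud or loop. The droplets can go in with them.
- Vortex hard for a minute to break up the chains, then filter through sterile cotton wool to remove mycelium and agar.
- Spin at about 2,000 to 3,000 g for 10 minutes and pour off the supernatant promptly, which removes most of the pigment.
- Resuspend in about 1 mL of sterile 20% glycerol and freeze at -20 or -80 °C, ideally in one aliquot per bench so that nobody contaminates the main stock.

A week or two before the practical, thaw one aliquot of each strain and plate tenfold dilutions, so you know which dilution will give the students separate colonies. If you have a spare plate, seal it and keep it in the fridge, or take a photograph, as the blue droplets make a nice demonstration of antibiotic production.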